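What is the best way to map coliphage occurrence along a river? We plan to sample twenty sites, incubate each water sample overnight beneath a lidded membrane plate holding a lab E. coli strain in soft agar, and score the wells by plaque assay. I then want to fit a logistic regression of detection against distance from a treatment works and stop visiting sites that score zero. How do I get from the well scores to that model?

Each score arises from a chain of events: a phage crosses the membrane, multiplies on the host and is recovered in numbers you can detect. A zero can reflect failed enrichment as well as an absence of phage, and your lid can affect that. With lambda on E. coli overnight at 37 °C, soft-agar wells are productive under adhesive PCR film and yield nothing under a loose lid. Broth wells are productive either way, but more so under film. Wild coliphages may respond differently, but if they share the problem, your regression would treat missed phages as absences.

Secure the zeros before you model them.

1. Check the cover. Strip the underdrain from a plate and fill each half with replicates of host in broth, host in 0.5% agar and medium alone. Put Microseal B film on one half and leave the other loosely lidded.
2. Incubate it as you will the survey plates, with the membranes on a known coliphage at 10^6 PFU/mL. Compare final and starting broth volumes, mix agar wells with phage buffer, and filter and titre the wells individually.
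3. Count only an excess over the medium-only wells as enrichment, since diffusion can match the reservoir's titre. If sealed medium-only wells have no phage, look into contact, passage or survival.
4. Use film at every site unless the lid enriches at least as well, allowing for volume loss. Refrigerate spare water for repeats.
5. If any samples are run under an unchecked lid, repeat their negatives under film. Confirmed positives remain real detections, but rerun those too for the regression, so that all sites share one protocol.
6. Score each water sample as detected or undetected on this host, and regress that outcome on distance. Wells sharing a sample are not independent sites.

Keep any site with a loosely lidded zero on your route until you have its sealed result.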